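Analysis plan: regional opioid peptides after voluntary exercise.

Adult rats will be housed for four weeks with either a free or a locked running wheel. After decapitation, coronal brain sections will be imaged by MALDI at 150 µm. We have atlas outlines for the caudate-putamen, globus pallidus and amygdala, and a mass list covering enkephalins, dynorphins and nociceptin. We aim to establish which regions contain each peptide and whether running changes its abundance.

A hasty map from snap-frozen brains could show striatal enkephalins or nociceptin as absent when they had simply degraded. Freezing only suspends peptidase activity, so we will inactivate the enzymes first. Each whole, fresh brain will enter a 95 °C conductive stabilizer at a fixed delay, within one minute of decapitation, complete the structure-preserving cycle, and then be frozen for storage at −80 °C. Slight flattening is acceptable at 150 µm. Before comparing exercise groups, we will confirm in a pilot that parent peptides rise and their fragments fall relative to snap-frozen controls.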